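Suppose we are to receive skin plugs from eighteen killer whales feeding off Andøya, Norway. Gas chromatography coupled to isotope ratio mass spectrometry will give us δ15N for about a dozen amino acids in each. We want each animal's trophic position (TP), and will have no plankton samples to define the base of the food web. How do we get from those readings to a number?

Phenylalanine (Phe) approximately preserves the baseline δ15N, while certain other amino acids become heavier at each feeding step. If their gap starts at β in algae and widens by Δ per step, then gap = β + Δ(TP − 1). Rearranging gives TP = 1 + (gap − β)/Δ.

The customary choice is glutamic acid, with β = 3.4‰ and Δ = 7.6‰. In Norwegian killer whale skin, this lands about two levels low, probably because the gap widens less than assumed. Substituting proline (Pro) together with its own constants gives plausible values:

**TP = 1 + (Pro − Phe − 3.1)/4.5.**

Those constants carry uncertainties of 1.7‰ and 2.2‰, so at TP 4 the standard deviation is √(1.7² + (3 × 2.2)²)/4.5, or about 1.5 levels.

Results vary between labs, and the formula can misrank species or, in killer whale teeth, diet groups. We therefore stay within one population and tissue, and test both equations on two known-diet groups, expecting one plus their diet-weighted mean prey TP. For subtler contrasts, threonine is undependable, so we first try clustering multi-amino-acid profiles, tested likewise.

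We discard the proline formula if it misranks the groups, use it relatively if only order matches, and accept its values if level matches too.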